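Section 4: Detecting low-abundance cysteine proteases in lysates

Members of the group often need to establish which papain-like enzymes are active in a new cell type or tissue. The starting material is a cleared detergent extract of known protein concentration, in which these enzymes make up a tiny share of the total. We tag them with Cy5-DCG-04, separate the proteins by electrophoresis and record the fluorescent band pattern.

1. **Convert the probe to its free acid first.** Merely diluting the stock leaves it as an ethyl ester, which can tag so many unrelated proteins that real targets are buried. Add 8 µl water and 1 µl of 100 mM NaOH to 1 µl of 1 mM DMSO stock.
2. Allow one hour at room temperature, shielded from light, and use it promptly. Prolonged exposure to base can harm the epoxide and fluorophore.
3. Meanwhile, bring the extract to 50 mM sodium acetate, pH 5.5, and 2 mM DTT to support activity. Pretreat a duplicate with 10 µM ALLN for 30 minutes to block true targets.
4. Label with 1 µM probe for one dark hour. The buffer absorbs the 0.1 mM NaOH carried over.
5. Heat in reducing SDS buffer to stop the reaction, then run and scan. Score only ALLN-sensitive bands, because the rest are background.
6. For unfamiliar samples, include equally loaded ester lanes, with and without ALLN. The improvement has not been quantified, and individual proteases may favour either form.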